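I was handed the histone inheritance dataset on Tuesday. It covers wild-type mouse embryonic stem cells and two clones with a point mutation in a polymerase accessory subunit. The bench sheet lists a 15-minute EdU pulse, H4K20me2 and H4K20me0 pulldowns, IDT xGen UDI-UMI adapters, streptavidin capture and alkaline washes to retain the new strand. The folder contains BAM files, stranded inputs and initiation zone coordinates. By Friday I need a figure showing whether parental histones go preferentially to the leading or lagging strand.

SCAR-seq libraries built with xGen UDI-UMI adapters reportedly give a read 1 that is complementary to the nascent strand. My nascent forward fragments should therefore be sitting in the reverse count, R, and my nascent reverse fragments in F. If I typed (F − R)/(F + R) out of habit, Friday's figure would look fine and say the opposite of the truth.

So I will use (R − F)/(R + F). I will split the BAMs by read 1 myself, so that no inherited script makes the correction twice. A curve rising from negative on the left of initiation zones to positive on the right will then mean leading.

Can anything in this folder confirm the sign? I don't think so. The clones would still agree if everything were flipped, and the two marks would still oppose each other. I do want confirmation, since the inversion comes from a methods note relaying the manufacturer's word. I will ask for MCM2-2A H4K20me2 libraries made with our adapters and check that my code calls them strongly leading. Until then, my strand labels are provisional.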